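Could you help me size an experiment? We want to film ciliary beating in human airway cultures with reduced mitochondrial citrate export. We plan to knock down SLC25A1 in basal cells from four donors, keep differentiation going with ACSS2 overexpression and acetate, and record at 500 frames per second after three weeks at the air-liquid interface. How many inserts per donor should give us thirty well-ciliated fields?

Before counting inserts, look at what your yield rests on: a product normally made by one route is to be supplied by another. Such a swap can raise the amount in the cell without restoring its function, probably because material from different sources feeds different pools.

Your product is acetyl-CoA, and the function is commitment to a ciliated fate. If you budget for nearly normal ciliation, you will run short of fields, and find out three weeks too late.

Acetate and ACSS2 cannot be assumed to replace the citrate-ACLY supply. In these knockdown cells, expect the pair to give fewer ciliated cells than knockdown alone, even though ACSS2 raises total acetyl-CoA. Harm from the overexpression itself may contribute.

Restore citrate instead. Basal cells barely express the uptake transporter SLC13A5, so introduce it, culture with and without added citrate, and confirm that intracellular citrate rises. Expect partial recovery with both, and none with the transporter alone. Your films will then describe citrate-supplemented cells, so treat the control cultures the same way. Run a pilot from each donor, count usable fields per insert at three weeks, and divide thirty by the lowest donor's average, rounding up, to set your number.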